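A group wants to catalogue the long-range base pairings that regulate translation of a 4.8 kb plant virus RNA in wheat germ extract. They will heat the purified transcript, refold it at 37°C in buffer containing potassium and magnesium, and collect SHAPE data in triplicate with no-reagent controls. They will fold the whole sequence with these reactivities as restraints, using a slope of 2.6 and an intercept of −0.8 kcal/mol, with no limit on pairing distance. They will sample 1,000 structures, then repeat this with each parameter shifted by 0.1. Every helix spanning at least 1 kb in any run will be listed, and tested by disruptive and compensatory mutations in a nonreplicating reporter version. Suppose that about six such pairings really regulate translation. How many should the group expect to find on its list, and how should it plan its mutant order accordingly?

SHAPE reports how flexible each nucleotide is, without identifying its partner. Every long-range helix on the list will therefore be a choice made by the folding program. Triplicates and no-reagent controls deal adequately with noise and spontaneous reverse transcription signals, and unlimited pairing distance removes one obvious barrier. Potassium and magnesium support tertiary contacts, so the buffer gives real pairings a reasonable chance to form.

Can the program represent those that do form? Standard folding and sampling algorithms allow only nested pairs. Long-range viral contacts often join a hairpin loop or bulge to a distant loop, making a pseudoknot, and separate contacts may also cross one another. The program must then sacrifice one of the conflicting helices. A contact of five to eight pairs will usually lose to a stable local stem, even when its nucleotides are correctly measured as unreactive.

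The molecule being probed adds a related limit. It is refolded without ribosomes or initiation factors, at a temperature above that usual for wheat germ translation. Regulatory pairings are often temporary, and one present in a tenth of the molecules barely changes the average reactivity. Sampling 1,000 structures can recover close energetic alternatives, but never a forbidden topology, and parameter shifts of 0.1 will mostly return the same ensemble.

A real pairing must thus be both well populated and compatible with the predicted fold. If each condition holds somewhat more than half the time, roughly a third will be recovered. That is a judgment rather than a calibrated rate. Meanwhile, accepting any helix from any run will admit many spurious ones. Compensatory mutations can reject those, but cannot reveal what was never listed.

The group should expect about two of the six, with one to three quite plausible, and order mutants in stages. The first order should cover only the best-supported recurring helices. More than half the budget should be held for candidates from a separate search for conserved complementarity between distant loops and bulges, with crossing allowed.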